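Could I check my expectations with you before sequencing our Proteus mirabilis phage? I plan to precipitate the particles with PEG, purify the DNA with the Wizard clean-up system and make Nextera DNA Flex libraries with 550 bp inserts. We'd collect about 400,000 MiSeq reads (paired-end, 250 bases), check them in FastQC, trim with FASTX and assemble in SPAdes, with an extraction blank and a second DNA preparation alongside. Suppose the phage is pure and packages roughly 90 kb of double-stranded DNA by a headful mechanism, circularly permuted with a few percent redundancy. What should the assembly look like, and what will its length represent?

Let's start with depth. If we count 400,000 individual reads of 250 bases, we have 100 Mb, or roughly 1,100-fold coverage before trimming. Now imagine that the blank is clean and both preparations agree, yet we report the wrong genome. Which shared step could have fooled us?

We might first suspect tagmentation, which samples the very ends of linear DNA poorly. With fixed ends, we could lose the same terminal bases in both preparations. Here, though, the molecules are permuted and terminally redundant, so sequence at one end also occurs internally elsewhere. We may lose evidence of where packaging starts, but we should lose no unique sequence.

Next comes assembly. At this depth, recurring errors can create branches that split a contig, and FASTX can leave mates out of step if it discards reads from each file separately. Both would show up as errors or fragmentation, and both are easily fixed by restoring pairs and subsampling to roughly 100-fold.

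The quietest mistake would be reading the contig as a picture of one packaged molecule. SPAdes merges the redundant ends because they are the same sequence, and reads across the population join the genome into a circle. It then writes that circle as a line, usually repeating one k-mer at the ends. That overlap comes from the software and tells us nothing about the real redundancy.

So we should expect one dominant, high-coverage contig with an arbitrary start and a short identical overlap, probably 127 bases. Once we remove one copy and confirm that reads span the join, its length represents one complete, nonredundant genome. That is a few percent shorter than the packaged DNA, for example about 87 kb if the head holds 90 kb with 3% redundancy. The circular assembly is just what we expect from linear, permuted molecules, although it does not alone prove headful packaging.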